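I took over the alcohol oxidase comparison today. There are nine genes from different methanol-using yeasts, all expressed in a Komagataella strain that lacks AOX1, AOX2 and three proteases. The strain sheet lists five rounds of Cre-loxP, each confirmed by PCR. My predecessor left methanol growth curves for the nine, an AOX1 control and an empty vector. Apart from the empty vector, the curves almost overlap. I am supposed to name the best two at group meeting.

Nine different oxidases could be equally good, but I would see the same overlap if the host could grow no faster. All that Cre activity could have rearranged chromosomes, and PCR at the deleted loci would not rule it out. The AOX1 control would share any such defect.

So I need the untouched parent on methanol, alongside both controls. I'll fit ln(OD) against time over the exponential stretch and calculate µ(AOX1 rescue)/µ(parent). A modest shortfall could just be expression. Something like a third of the parent's rate would make me distrust this host.

Since Cas9 editing is routine here, I'll start a clean strain now, deleting only AOX1 and AOX2, keeping it on glycerol and curing the guide plasmids. If the old host recovers poorly, I'll validate the new one with the same controls and move all nine genes over. Today's top two may be noise. Persistent ties will need extract assays, and the finalists will need by-product measurements. At group meeting I'll explain why the names have to wait.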